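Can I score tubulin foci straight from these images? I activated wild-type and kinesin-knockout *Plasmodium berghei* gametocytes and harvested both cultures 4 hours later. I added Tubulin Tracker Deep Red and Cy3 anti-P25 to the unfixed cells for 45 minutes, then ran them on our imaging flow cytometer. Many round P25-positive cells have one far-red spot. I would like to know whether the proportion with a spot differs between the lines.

**Best answer:** Yes, score them as they are.

The thing to check with this dye is the age of the culture. By 24 hours, intact ookinetes appear to keep it out, so they look dark despite being rich in microtubules. Those samples need a brief lysophosphatidylcholine treatment and a wash before staining, and even then only some cells label. You harvested at 4 hours, when females and zygotes take up the dye directly and show just the focus you describe. There is no reason to permeabilize them.

Select P25-positive events, then pick out round cells by circularity and aspect ratio, leaving the tubulin channel out of the gating. Apply one spot definition to both lines, divide the number of cells with a focus by the number gated, and compare across independent cultures. Call the population "females or zygotes", because a round P25-positive cell has not necessarily been fertilized.

Experience with this stain varies between labs, so look through your wild-type gallery to confirm that the foci are clear, and then go ahead with the count.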